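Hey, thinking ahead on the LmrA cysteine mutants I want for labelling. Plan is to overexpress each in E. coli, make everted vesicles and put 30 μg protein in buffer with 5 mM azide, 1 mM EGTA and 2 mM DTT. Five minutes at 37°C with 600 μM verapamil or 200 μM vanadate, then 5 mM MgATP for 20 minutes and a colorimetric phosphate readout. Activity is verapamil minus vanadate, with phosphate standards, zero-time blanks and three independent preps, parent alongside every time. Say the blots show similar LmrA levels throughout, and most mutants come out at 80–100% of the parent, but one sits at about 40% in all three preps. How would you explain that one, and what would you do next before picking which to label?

Your subtraction counts only vanadate-sensitive phosphate release. The main host enzyme, F1Fo, is inhibited by azide, and being largely vanadate-insensitive, its remainder cancels. Could other host ATPases still make a dead mutant look active? The P-type pumps and native ABC transporters should be minor beside overexpressed LmrA. Besides, that background would be shared across preps, so your low mutant caps it at roughly 40% of the parent signal. It can't account for readings of 80–100%.

With similar expression and the same result in three preps, I'd read the low one as a real defect caused by the substitution. It could slow ATP turnover, weaken verapamil binding or coupling, or leave some protein misfolded, which a blot wouldn't reveal.

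I'd set it aside and choose from the 80–100% group by position and cysteine accessibility, then confirm that activity survives labelling. If you particularly need that site, titrate verapamil from zero alongside the parent. Normal basal activity with weak or shifted stimulation points to drug binding or coupling, while a proportional drop throughout suggests impaired catalysis or folding.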